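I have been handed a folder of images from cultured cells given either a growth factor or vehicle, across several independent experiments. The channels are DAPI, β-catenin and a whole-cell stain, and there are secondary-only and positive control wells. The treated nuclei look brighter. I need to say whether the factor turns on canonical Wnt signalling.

A quick plot of nuclear brightness could have me announcing activation when the cells simply contain more β-catenin everywhere. TGFβ can do this to fibroblasts, raising even the dephosphorylated "active" form without switching on Wnt transcription. I need to know whether the nucleus has gained on the cytoplasm.

I'll outline nuclei on DAPI and count the rest of each cell as cytoplasm. For every cell, I'll calculate (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background), taking backgrounds from secondary-only cells. A proportional rise then cancels. I'll summarise by experiment, pair treatment with vehicle, and show both intensities alongside.

Provided the positive control lifts this ratio, I can interpret it. Brighter nuclei with a higher ratio support activation. If both compartments brighten and the ratio holds or drops, I'll report accumulation without nuclear enrichment.

Findings differ between labs, so I shouldn't assume how our cells behave. I'll ask for AXIN2 expression under matched serum conditions before signing off.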